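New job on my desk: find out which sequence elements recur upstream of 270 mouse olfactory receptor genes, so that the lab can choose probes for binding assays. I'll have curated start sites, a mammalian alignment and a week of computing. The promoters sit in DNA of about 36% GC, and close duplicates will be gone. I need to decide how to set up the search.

My instinct is to match the control to the sample as closely as possible. Yet this sample is lopsided, and what I'm seeking may be lopsided in the same way. Matching on a property removes the evidence carried by that property, including the part that comes from the real thing.

If I train on the local DNA, then, AT-rich words become cheap. A short homeodomain site with only a modest excess won't rise above the noise of an unrestricted search. I'd hand over probes for the GC-rich motif and none for the homeodomain sites.

That these sites reappear under a genome-wide promoter background is something known from this family, and no guarantee that it is best for every motif. So I'll make both backgrounds, run identical searches on the proximal 200 bases, and keep the union. Composition gets its turn afterwards. I'll check each candidate for enrichment over 10,000 dinucleotide-preserving shuffles, for concentration near the start relative to the next window upstream, and for conservation above other promoter bases. After multiple-testing correction, motifs that clear all three get the first probes.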